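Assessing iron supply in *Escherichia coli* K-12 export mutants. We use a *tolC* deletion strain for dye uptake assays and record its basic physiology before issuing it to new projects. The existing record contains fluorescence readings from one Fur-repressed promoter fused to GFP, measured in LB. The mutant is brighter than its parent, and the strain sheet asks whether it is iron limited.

Base the entry on several Fur targets, measured with and without CpxR. One promoter can answer to more than one regulator. In efflux-deficient *Vibrio cholerae* in LB, for example, the Cpx envelope stress response raises *hutA* while other Fur targets remain unchanged. That knowledge rests on one strain background, so test the wiring in ours.

1. Look up the other regulators of each candidate promoter, because these differ between species.
2. Measure targets from separate operons, such as *fiu*, *fhuF* and *entC*, alongside the original reporter in matched mid-logarithmic cultures. Divide each background-corrected, density-normalized mutant signal by the parent's. Shortage should lift them together, whereas an isolated rise suggests another input.
3. Measure a *cpxP* reporter, because export defects can activate Cpx.
4. Repeat the panel in the parent, the mutant and a *cpxR* deletion of each. Together with step 2, this matters most. A lone increase that vanishes without CpxR belongs to Cpx, while several persistent increases support Fur derepression.
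5. Treat with about 130 µM dipyridyl for an hour, with and without equimolar iron, since a flat panel means little unless it can respond. Include the *cpxR* deletions, because chelation can itself activate Cpx.
6. Compare growth in low-iron and supplemented medium, with and without enterobactin synthesis. If stopping synthesis cures a defect, suspect harm from retained siderophore.

Do not substitute an iron rescue for these steps. In the *V. cholerae* case, added iron shuts down Cpx, as does eliminating siderophore synthesis, so a dimmer reporter fits either cause.

Until the panel is done, write "reporter elevated, iron status undetermined." If the other targets are flat and the increase needs CpxR, write "no evidence of iron limitation in LB." This leaves open starvation in other media and local iron loss from respiratory proteins.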